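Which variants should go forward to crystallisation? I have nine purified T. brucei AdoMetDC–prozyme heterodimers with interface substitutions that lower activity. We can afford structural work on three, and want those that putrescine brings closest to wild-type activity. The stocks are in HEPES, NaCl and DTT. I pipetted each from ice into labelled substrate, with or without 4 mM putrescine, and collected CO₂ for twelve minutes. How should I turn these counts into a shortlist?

Best answer: Repeat the measurement before choosing, and give the proteins two hours with putrescine before they see substrate. This enzyme seems to take a long time to respond, and using 4 mM does not guarantee otherwise. Your twelve minutes may cover only the beginning of the rise, so you could discard a variant that recovers well. You cannot apply a common correction, because the size of the shortfall is unreported and might differ among variants.

1. Make substrate-free dilutions in 50 mM HEPES (pH 7.2), 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Try 50 nM for wild type. Weak variants may need as much as 15 µM.
2. Set up paired tubes, one with 4 mM putrescine and one with buffer.
3. Cap them and leave both at 37°C for two hours. This is the change that matters, and it reportedly does not alter unstimulated activity.
4. Add a small volume of warm labelled substrate without letting the putrescine concentration drop. Close each tube immediately with its trap, then stop with acid inside the linear range.
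5. Subtract blanks, normalise for enzyme concentration, and obtain kcat/Km from a substrate series.
6. Calculate each variant's stimulation as the plus-putrescine value over the minus-putrescine value. Among those that respond, shortlist the three whose stimulated kcat/Km comes closest to that of identically treated wild type.

Some impaired heterodimers gain around 20- to 40-fold, so there is plenty to miss. Wild-type heterodimer gains only about 1.2-fold, which means a normal-looking wild-type control cannot vouch for your original timing.

The evidence for exactly two hours is thin. Before committing, take responsive variants through waits of 0, 30, 60, 120 and 180 minutes, each followed by a brief assay. Check that the treated rate levels off and that the untreated rate holds. An unstable variant that decays in buffer alone will show a misleadingly large fold change.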